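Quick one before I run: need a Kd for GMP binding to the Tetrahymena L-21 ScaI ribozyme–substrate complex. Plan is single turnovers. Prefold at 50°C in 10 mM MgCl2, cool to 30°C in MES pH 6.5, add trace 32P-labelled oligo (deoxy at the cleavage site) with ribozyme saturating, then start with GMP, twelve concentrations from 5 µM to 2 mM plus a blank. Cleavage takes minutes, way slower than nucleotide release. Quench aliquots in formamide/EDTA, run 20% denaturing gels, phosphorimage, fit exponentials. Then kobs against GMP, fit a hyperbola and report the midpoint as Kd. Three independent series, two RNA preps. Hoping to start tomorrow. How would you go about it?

A kinetic midpoint equals Kd only if GMP binding equilibrates before cleavage and the same step limits the rate throughout the titration. With an all-ribose substrate, fast chemistry can let substrate binding or docking become limiting, flattening the curve early. Here the deoxy substitution and pH 6.5 slow cleavage to minutes, far slower than nucleotide release. Saturating ribozyme, mixed with oligo before the start, also removes substrate association from the measured rate.

The concentration range needs to bracket the affinity. Taking roughly 100 µM as a working estimate, 5 µM gives about 5% occupancy and 2 mM about 95%, so both ends are covered, with room for a severalfold error. Ribozyme at a typical tens to hundreds of nanomolar would bind a negligible share of even the lowest GMP concentration, and trace substrate consumes essentially none.

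GMP could also compete for magnesium. Its affinity for the ion is weak, however, and 2 mM would remove roughly 1 mM or less from the 10 mM supplied. That is unlikely to disturb the prefolded ribozyme enough to shift the midpoint appreciably.

The lowest concentrations will react roughly twenty times more slowly than the plateau, so their time courses may extend to hours. The ribozyme should tolerate that at 30°C and mildly acidic pH, and the blank will reveal whether GMP-independent hydrolysis contributes. At the fast end, a manual quench taking seconds is short beside cleavage taking minutes. Reverse reaction should be negligible because the GMP-bearing product is present only in trace amounts.

Go ahead tomorrow as planned. The risk that the midpoint reflects a change in rate-limiting step or ligand depletion is low, and it can be reported with good confidence as the Kd of GMP for this ribozyme–substrate complex under these conditions.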